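A sample can contain both the thing you seek and something that stops you from seeing it. DNA extracted from cat faeces often carries PCR inhibitors, so intestinal parasites go undetected. Washing the faeces with chloroform and methanol, then drying the solids before extraction, reduces the problem. What matters is everything that reaches the final reaction.

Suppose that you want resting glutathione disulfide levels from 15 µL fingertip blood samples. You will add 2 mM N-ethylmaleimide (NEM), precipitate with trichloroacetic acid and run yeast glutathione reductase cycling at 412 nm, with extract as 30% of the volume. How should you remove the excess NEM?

This cleanup feeds straight into an enzyme reaction, so any residue it leaves can weaken the signal. The reductase is as exposed as the PCR, but here the wash itself is the probable source of inhibitor. Borrowing the chloroform could push resting levels down towards the blank.

Dichloromethane, the customary choice, sacrifices about half the rate, and chloroform and ethyl acetate sacrifice more. We recommend 1-octanol, which barely dissolves in water and preserves about 95%. Shake 150 µL of supernatant with 750 µL for two minutes, spin for 30 seconds at 10,000 × g and discard the upper layer. Do this three times, for standards as well, then neutralise and assay without evaporation.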